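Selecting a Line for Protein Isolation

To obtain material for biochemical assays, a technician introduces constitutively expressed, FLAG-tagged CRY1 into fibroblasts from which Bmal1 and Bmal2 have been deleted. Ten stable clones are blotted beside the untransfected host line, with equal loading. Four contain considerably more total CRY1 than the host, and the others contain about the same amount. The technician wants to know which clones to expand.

Expand the four with the most CRY1. Screening by abundance can mislead when added CRY1 inhibits CLOCK-BMAL1, lowering endogenous CRY1 and the PER proteins that stabilize it. These fibroblasts lack both BMAL proteins, however, so that loop is already absent from the host and its clones. The transgene has no CLOCK-BMAL activity to suppress, and its product should simply add to the existing pool. Verify full-length protein with a FLAG antibody, rank the clones by unsaturated CRY1 signal normalized to loading, and grow up the best producers.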